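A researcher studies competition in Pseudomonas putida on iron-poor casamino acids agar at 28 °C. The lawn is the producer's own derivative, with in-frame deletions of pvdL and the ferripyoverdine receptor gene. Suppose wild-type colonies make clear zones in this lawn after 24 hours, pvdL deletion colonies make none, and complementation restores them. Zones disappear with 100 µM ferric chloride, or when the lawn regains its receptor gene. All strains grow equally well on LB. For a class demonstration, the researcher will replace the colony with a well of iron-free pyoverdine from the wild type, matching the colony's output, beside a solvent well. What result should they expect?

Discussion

Start with what the colony supplies that a well might not. A living colony consumes nutrients, takes up iron and can deliver contact-dependent effectors or bacteriocins. The lawn, however, is its own derivative and should share its immunities, while the pvdL mutant colony makes no zone until complemented. Rescue by added iron, and especially by restoring the receptor, points to pyoverdine holding iron in a form the lawn cannot retrieve. Equal growth on LB argues against general sickness.

Next ask whether chelation is enough without producer cells to remove the captured iron. Pyoverdine binds ferric iron very tightly, and the amino acids in the medium compete poorly, so bound iron is effectively unavailable even while it remains in the agar. Pseudomonas putida has receptors for many foreign siderophores, which could matter if the preparation came from another strain. This is the producer's own molecule, though, and the original zones show that no alternative uptake route rescues the lawn adequately.

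Then consider the material in the well. Pyoverdine already loaded with iron would have no capacity to withhold more, but this preparation is iron-free. Casamino acids and agar contain trace iron that will occupy some of it, yet the colony's secretion faced the same burden and the amounts are matched. Any effect of the vehicle will show at the solvent well.

The last difference is timing. A colony secretes gradually, whereas a well delivers one dose that spreads and becomes diluted. Pyoverdine should be stable enough over a day at 28 °C, the lawn cannot consume it, and early delivery restricts iron before the cells have grown appreciably. This may alter the diameter or sharpness of the zone, but is unlikely to abolish it.

The researcher should therefore expect a clear zone of inhibited growth around the pyoverdine well after about 24 hours, broadly resembling the colony's, with lawn growing right up to the solvent well. That outcome is very likely and reflects iron starvation.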